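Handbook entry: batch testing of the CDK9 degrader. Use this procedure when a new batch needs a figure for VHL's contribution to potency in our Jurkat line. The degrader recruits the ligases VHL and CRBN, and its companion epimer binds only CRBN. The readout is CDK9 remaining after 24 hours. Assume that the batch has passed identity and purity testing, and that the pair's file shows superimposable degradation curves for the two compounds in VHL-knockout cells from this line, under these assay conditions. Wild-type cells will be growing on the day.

Comparing a two-ligase degrader with its epimer goes wrong when the compounds differ even without VHL. That happens with AB3067 in HEK293 cells, where the epimer degrades BRD4 more potently than the parent, although deleting VHL weakens the parent by tens of times. Our pair's curves coincide in VHL knockouts, where both can use only CRBN. The pair is therefore matched in this line, and the ordinary wild-type comparison applies.

1. Seed wild-type Jurkat cells from one culture at the standard density. A shared culture keeps differences in cell condition out of the comparison.

2. Prepare threefold dilutions of degrader and epimer covering 5 pM to 3 µM. This wide range helps capture both plateaus, even if the compounds differ greatly in potency.

3. Bring all wells to the same solvent concentration, and include vehicle-only wells. These define the starting level of CDK9.

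4. Dose both compounds on the same plate, in replicate wells, and incubate for 24 hours. Apparent potency depends on exposure time, so the timing must be equal.

5. Measure CDK9 and express each value as a percentage of vehicle. This puts the two series on one scale.

6. Fit each curve for its DC50, the concentration giving half-maximal degradation, and for its maximal depth. Exclude any rebound at the highest doses from the fit, because excess degrader can occupy target and ligase separately instead of joining them.

7. Divide the epimer's DC50 by the degrader's. As the two perform equally through CRBN, this ratio estimates the potency gained from VHL. A ratio near one indicates little gain.

8. Repeat on separate days and take the geometric mean, which is the appropriate average for fold changes.

9. Enter that value in the batch record as VHL's contribution in Jurkat cells, cite the knockout curves on file, and close the test.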